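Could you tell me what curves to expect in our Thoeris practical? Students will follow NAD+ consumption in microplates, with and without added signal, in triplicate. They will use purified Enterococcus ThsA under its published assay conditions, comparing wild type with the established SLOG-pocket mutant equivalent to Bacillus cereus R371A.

Disabling a sensor can have side effects when the same structure also keeps its enzyme in check. That is probably why Bacillus R371A, overexpressed in Nicotiana benthamiana, consumes NAD+ unprompted and kills the leaf. For your control to fail in that way, the substitution would have to switch on your particular protein in your particular surroundings.

You, however, have the Enterococcus enzyme in vitro, which is exactly where these substitutions are known to remove signal sensitivity. You are not carrying the mutant into a new ortholog or host.

Expect added signal to speed NAD+ consumption by wild type, and to make little or no difference to the mutant. Run the practical as written, with the pocket mutant as the signal-insensitive control.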